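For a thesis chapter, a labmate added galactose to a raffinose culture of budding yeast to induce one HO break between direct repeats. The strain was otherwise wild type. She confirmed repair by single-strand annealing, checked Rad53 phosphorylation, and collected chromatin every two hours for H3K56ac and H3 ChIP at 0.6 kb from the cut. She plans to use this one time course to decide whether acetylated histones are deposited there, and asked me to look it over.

Concluding "no deposition" from an unchanged ratio would confuse a vanished mark with one that never came. Even with Rad53 activated, sirtuins apparently deacetylate incoming H3 fast enough to keep her curve about level. She should rerun with and without 25 mM nicotinamide, inhibiting sirtuins from before reassembly through the final collection. Samples must be tightly spaced as repair product forms, because the rise still passes. She should then look for a drug-dependent peak in (H3K56ac IP/input)/(H3 IP/input) over its starting value, unmatched at an uncut locus. The evidence is slim, so her own repeats must establish the timing.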